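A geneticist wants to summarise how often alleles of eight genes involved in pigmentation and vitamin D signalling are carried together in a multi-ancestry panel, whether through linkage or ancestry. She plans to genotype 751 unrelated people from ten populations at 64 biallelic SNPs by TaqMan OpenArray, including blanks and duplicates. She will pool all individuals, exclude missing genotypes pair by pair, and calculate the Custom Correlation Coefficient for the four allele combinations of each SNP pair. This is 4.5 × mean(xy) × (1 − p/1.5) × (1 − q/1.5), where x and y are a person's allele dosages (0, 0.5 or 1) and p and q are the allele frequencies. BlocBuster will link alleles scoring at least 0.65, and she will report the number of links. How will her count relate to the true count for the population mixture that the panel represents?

The 2,016 SNP pairs give 8,064 scores, so could chance alone supply many links? For independent alleles, mean(xy) is about pq, and the score peaks at 0.633 when both frequencies are 0.75. Reaching 0.65 from there requires a dosage correlation of about 0.16. With 751 people, the standard error of a correlation is roughly 0.036, so even these best-placed pairs fall about 4.5 standard errors short. Well under one such false link is expected overall. Associations created by pooling ancestries are part of what she wants to count, and truly associated pairs near the cutoff can slip either way. Her count should therefore be close to the true count for the mixture.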